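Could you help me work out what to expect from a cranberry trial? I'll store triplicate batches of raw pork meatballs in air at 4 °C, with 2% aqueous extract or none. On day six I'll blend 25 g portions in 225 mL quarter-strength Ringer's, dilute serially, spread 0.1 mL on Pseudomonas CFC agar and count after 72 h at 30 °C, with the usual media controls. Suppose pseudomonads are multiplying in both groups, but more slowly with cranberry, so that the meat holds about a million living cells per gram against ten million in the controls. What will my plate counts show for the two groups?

I first wonder whether cranberry-stressed cells might form colonies too slowly to be counted, especially on selective agar. To turn a one-log difference into two, nine in ten living cells would have to be missed. That can happen after a harsh killing treatment, but these cells are multiplying in the meat, so widespread serious injury is unlikely. Meat pseudomonads generally form visible colonies within one or two days at 30 °C, and 72 hours leaves room for an extended lag.

Could the extract keep inhibiting them on the plate? Blending reduces 2% to 0.2%, and the dilution I would count contains only 0.002%. That 0.1 mL then diffuses into roughly 15 to 20 mL of agar. Since the full dose merely slows growth, I can dismiss this trace.

So I expect the counts to track the living populations, at about 10⁶ CFU/g with cranberry and 10⁷ CFU/g in the controls, a tenfold or one-log difference. Taking the initial blend as the 10⁻¹ dilution, you should see roughly 100 colonies on the 10⁻³ cranberry plates and roughly 100 on the 10⁻⁴ control plates.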